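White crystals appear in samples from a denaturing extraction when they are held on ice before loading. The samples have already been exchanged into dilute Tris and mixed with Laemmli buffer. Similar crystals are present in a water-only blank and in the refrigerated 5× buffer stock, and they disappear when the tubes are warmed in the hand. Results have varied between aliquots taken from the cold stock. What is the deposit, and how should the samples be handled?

The deposit is almost certainly SDS, which crystallizes in the cold. Its presence in the blank and stock rules out your protein or carried-over denaturant. Drawing from a partly crystallized stock gives each aliquot a different amount of SDS, which probably explains the variation.

- Warm the whole stock to about 37 °C and mix until clear. Replace it if much was used while cloudy, because its composition will have shifted.
- Store it at room temperature and add reductant fresh, or freeze complete aliquots and redissolve them fully.
- Heat samples as usual, then keep them at room temperature until loading. Only spin them once the crystals have dissolved.

Existing samples are usable after warming, but remake any intended for quantitative comparison. If cold handling is essential, use LDS sample buffer.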